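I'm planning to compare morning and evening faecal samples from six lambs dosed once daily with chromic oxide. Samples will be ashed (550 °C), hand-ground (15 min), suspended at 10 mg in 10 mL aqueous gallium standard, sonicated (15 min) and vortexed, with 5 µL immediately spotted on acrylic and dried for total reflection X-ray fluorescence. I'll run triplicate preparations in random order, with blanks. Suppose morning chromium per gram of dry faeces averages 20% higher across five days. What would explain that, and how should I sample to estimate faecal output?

The first question is whether the measurement could create the difference. Chromic oxide is dense and insoluble, so clumping or settling could make a 5 µL droplet unrepresentative, and dissolved gallium would not correct for that. However, particles one to a few micrometres across settle at roughly 2 to 20 µm per second, which is negligible in the seconds between vortexing and spotting. Each droplet carries about 5 µg of ground, sonicated ash, enough to contain thousands of fine marker particles. Occasional clumps would appear as scatter among triplicates, while a consistent loss would affect both sampling times. Neither is likely to favour morning samples by 20% over five days in randomised preparations.

The dosing schedule offers a much stronger explanation. A single daily dose does not mix completely with the rumen contents, and the powder travels somewhat independently of the feed. Faecal chromium therefore rises and falls through the day, with timing set by dosing, feeding and passage. The practical risk is that two sampling times may miss the true daily mean. Even if their midpoint were correct, morning samples alone would underestimate output by about 8%, and evening samples would overestimate it by 10%.

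The difference is best read as real diurnal variation in marker excretion. After about a week of dosing, samples should be collected over five or so days at staggered times that together cover every three to four hours of the 24-hour cycle. Equal dry weights can then be pooled for each lamb. Faecal dry matter output is the daily chromium dose (68.4% of the chromic oxide mass) divided by the pooled chromium concentration per gram of dry faeces. Splitting the dose between morning and evening should reduce the fluctuation, and total collection from a few lambs would establish marker recovery and whether two daily samples suffice.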